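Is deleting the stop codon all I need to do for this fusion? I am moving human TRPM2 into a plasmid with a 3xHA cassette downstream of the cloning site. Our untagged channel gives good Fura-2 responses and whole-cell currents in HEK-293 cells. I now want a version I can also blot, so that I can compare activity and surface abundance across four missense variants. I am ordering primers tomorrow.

Redesign the reverse primer so that translation ends after one HA copy. Reading through the whole cassette leaves human TRPM2 with almost no H2O2 response and much smaller ADP-ribose currents. It still runs at the expected size and reaches the surface, so your blots would look reassuring while every variant sat on an impaired background.

Have the primer replace the native stop with a short in-frame junction, one HA epitope and an immediate stop, all ahead of the cloning site. Sequence the clone to confirm that the vector's repeats lie beyond that stop.

Before making the variants, test this parent alongside untagged and mock-transfected cells. Record Fura-2 responses to 10 mM H2O2, then patch with 0.2 and 0.6 mM ADP-ribose at the same free pipette calcium, such as 1 µM. Compare current densities, meaning peak current divided by cell capacitance. Expect function to be largely restored, but keep these controls, because the evidence for the rescue is limited.

Also check that you can detect the single epitope after biotinylation. If the band is faint, load more protein or optimize the blot instead of adding repeats.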